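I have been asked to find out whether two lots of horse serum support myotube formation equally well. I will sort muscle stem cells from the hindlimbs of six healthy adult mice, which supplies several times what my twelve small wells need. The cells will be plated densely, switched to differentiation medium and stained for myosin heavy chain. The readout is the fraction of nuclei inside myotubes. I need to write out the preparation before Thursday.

First I should consider whether the isolation needs special care. Dissociation activates p38 and JNK in mouse muscle stem cells, and carrying SB202190 plus SP600125 through the preparation improves recovery, survival and later growth. I would want that if I were short of cells, growing colonies from sparse wells or preparing a graft.

Here I have several times the cells I need, they start crowded, and I am scoring fusion. Under those conditions the fusion index is similar with or without the drugs. Extra yield would just be more leftovers. Our ordinary procedure will do.

1. I will collect the muscles in cold HBSS/BSA, trim off fat and tendon, and mince them.
2. I will digest at 37 °C in 2 mg/mL collagenase A and 3 mg/mL dispase II for 40 minutes, handling all mice alike.
3. I will dilute with cold buffer, filter, lyse red cells, stain and sort on our usual gates.
4. I will seed two coated wells per mouse at the same high density and let the cells attach in growth medium.
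5. Once the wells are nearly confluent, I will switch one from each pair to each serum lot, using the same serum percentage. Pairing keeps differences between animals out of the lot comparison.
6. After about three days, I will fix all wells together and stain for myosin heavy chain and DNA.
7. With the labels hidden, I will divide the nuclei in myosin-positive cells containing at least two nuclei by all nuclei, then compare lots within each mouse.

Even seeding is where my care should go, since density itself affects fusion. I will book the sorter and make the standard buffers without inhibitors.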